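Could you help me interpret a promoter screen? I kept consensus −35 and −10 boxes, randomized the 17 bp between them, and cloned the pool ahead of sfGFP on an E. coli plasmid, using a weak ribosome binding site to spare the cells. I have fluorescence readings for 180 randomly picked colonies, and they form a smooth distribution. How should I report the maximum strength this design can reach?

Consensus boxes at optimal spacing can eliminate most variants before colonies form, even with weak translation. Survivors may then show a false ceiling and favor motifs that dampen transcription.

Repeat the assembly in replicate beside a 15 bp spacer library and a library without boxes, matching DNA amounts and competent cells. Divide your colony yield by each control's, then sequence several dozen clones per library. A deficit beyond replicate variation, or motifs enriched over the controls, suggests selection. Unless both checks are clean, report your top value as the strongest recoverable in this construct.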